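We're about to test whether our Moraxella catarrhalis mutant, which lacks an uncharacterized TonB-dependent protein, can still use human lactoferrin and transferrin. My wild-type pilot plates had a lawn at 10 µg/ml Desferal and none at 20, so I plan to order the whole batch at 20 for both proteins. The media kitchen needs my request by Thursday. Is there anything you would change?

Order plates spanning 10–50 µg/ml, and let receptor knockouts determine your working doses. Use a TbpA knockout for transferrin and an LbpA knockout for lactoferrin, retaining for each protein the doses that stop its knockout while leaving wild type robust. Although 20 may suffice for lactoferrin, transferrin can support receptor-free growth there without any lawn, hiding a real defect.

Then assay your mutant, with those controls, at the weakest and strongest retained doses. Relying on the strongest alone could make a protein that merely assists uptake look as necessary as the receptor.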